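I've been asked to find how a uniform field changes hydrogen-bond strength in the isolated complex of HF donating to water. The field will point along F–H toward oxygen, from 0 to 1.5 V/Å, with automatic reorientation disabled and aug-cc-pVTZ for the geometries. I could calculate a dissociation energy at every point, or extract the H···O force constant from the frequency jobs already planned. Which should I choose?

The obvious fear is that the program will rotate the complex away from the field axis, but reorientation is off.

What bothers me more is that the cheaper option samples only the neighbourhood of a minimum, while my question concerns the whole climb out of it. Curvature and depth go together as long as wells keep a similar shape. Something that acts on both the bound pair and the separated pieces need not preserve that relation.

My force constant is the curvature, and the field will polarize both the complex and its fragments. In the water and HF dimers, another local measure, the contact length, stays nearly level while binding grows. I can't assume the same of this mixed pair, or say which way its force constant would err, but I could end up reporting little effect where there is a substantial one.

So I'll take the energy route, with monomers in the same field. I'll optimize HF and water separately, dipoles aligned, since zero-field references would count their own stabilization as binding. From CCSD(T) energies extrapolated to the basis set limit, I'll plot D = E(HF) + E(water) − E(complex). The frequency jobs will supply the F–H red shift as support, with free HF as a control. Near 0.5 V/Å especially, I won't call a red shift strengthening unless D rises too.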